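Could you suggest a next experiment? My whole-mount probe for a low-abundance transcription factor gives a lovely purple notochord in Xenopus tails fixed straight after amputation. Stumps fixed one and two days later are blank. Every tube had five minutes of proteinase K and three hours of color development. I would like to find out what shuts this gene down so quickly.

First check that it does shut down. Healing covers the cut notochord and keeps reagents out, so conditions that suit fresh cuts can miss later expression. Recalibrate on your healed stumps. Give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole, stopping sooner if sense controls darken. Pick an enzyme concentration that spares the blastema. Evidence for these timings is limited, so if the notochord stays blank, hybridize on sections before hunting for a repressor.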